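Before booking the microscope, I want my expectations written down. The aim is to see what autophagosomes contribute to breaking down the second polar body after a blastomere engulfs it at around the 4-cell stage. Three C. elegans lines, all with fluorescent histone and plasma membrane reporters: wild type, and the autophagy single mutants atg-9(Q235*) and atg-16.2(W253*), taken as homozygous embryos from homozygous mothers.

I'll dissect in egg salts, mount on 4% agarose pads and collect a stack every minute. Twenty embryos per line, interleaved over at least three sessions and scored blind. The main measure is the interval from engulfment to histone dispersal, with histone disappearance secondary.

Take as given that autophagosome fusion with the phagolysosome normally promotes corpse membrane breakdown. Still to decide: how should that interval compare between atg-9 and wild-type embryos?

Histone can spread through the phagolysosome only once the polar body's own membrane is breached, so this interval reports the step that autophagosome fusion is taken to promote.

Could atg-9 embryos retain enough autophagosomes to hide that contribution? They would need functional protein, a maternal supply or a substitute gene. Q235* stops translation early, removing most of a multipass membrane protein central to autophagosome formation. Homozygous mothers supply no wild-type product, and worms have only one atg-9 gene. Enough residual activity to sustain normal fusion is therefore unlikely. Redundancy is more plausible for atg-16.2, which has the paralog atg-16.1, but that does not affect the atg-9 comparison.

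One-minute stacks and twenty embryos per line should reveal a substantial shift, and timing from engulfment removes any difference in uptake. Since fusion promotes breakdown without necessarily being essential, dispersal may still occur eventually, with histone disappearance probably following later too.

I expect the interval from engulfment to histone dispersal to be longer in atg-9 embryos than in wild type.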